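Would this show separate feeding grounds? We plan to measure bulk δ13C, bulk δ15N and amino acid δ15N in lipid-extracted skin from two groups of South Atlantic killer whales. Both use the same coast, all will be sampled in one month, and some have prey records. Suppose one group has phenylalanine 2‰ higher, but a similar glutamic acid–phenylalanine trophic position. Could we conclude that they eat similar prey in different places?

Best answer: Season is the first thing many would query, but sampling within one month deals with that.

Both halves of your conclusion rest on one reference being untouched by feeding. If a reference climbs with diet, it mimics a change of location while erasing part of the dietary difference.

Phenylalanine can be about 2‰ higher in Norwegian mammal-eaters than in fish-eaters sharing their waters. Your whales might likewise be eating different prey in the same place. Regress phenylalanine plus lysine against each bulk isotope. Strong relationships would suggest different baselines, and weak ones would favour dietary enrichment.

Then recalculate with proline, TP = 1 + (Pro − Phe − 3.1)/4.5. This gives realistic values in Norwegian skin, but other labs' results are mixed and it can misrank species. See whether your documented whales fall near one plus the diet-weighted mean prey position, and compare the groups only if they belong to one population. If the contrast is slight, don't fall back on threonine. Cluster the untransformed multi-amino-acid profiles, and identify the clusters from your prey records.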